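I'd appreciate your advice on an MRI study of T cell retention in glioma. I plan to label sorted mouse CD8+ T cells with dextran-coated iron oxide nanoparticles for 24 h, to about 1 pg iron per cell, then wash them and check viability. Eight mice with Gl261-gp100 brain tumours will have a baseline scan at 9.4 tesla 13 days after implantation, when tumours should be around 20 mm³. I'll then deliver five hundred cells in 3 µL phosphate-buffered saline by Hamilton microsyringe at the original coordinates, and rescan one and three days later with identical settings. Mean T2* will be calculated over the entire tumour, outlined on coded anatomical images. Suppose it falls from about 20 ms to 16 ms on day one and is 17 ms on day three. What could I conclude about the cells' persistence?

The first step is to compare the signal with the iron delivered. A fall from 20 to 16 ms raises the relaxation rate from 50 to 62.5 per second. Five hundred cells carry 0.5 ng of iron, or roughly 0.45 µM across 20 mm³. Even a generous relaxivity of 500 per mM per second adds only about 0.2 per second, some fifty times too little. Clustered cells might create a small dark spot, but could hardly shift the whole-tumour mean by 20%.

The delivery does considerably more. The needle tears fragile tumour vessels, and the saline, equal to 15% of tumour volume, stretches tissue and may introduce air. Saline itself would tend to lengthen T2*, but deoxygenated blood and its breakdown products shorten it strongly at 9.4 tesla. One microlitre of blood holds roughly 500 ng of iron, a thousand times the label dose, although it is less magnetic per atom. A small bleed, together with spontaneous haemorrhage as the tumour grows, could plausibly supply the entire change.

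The particles also outlast their carriers, since macrophages retain iron from dead cells. Washing and checking viability beforehand cannot prevent this.

Nothing about persistence can therefore be concluded. The fall most likely reflects injection injury and tumour evolution, and the return to 17 ms does not demonstrate cell loss. Add matched saline and unlabelled-cell injections, analyse the injection site locally, and establish the detectable dose, which will probably be tens of thousands of cells for this whole-tumour measure. Confirm survival with a congenic or genetic marker, because iron staining also detects blood breakdown products.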